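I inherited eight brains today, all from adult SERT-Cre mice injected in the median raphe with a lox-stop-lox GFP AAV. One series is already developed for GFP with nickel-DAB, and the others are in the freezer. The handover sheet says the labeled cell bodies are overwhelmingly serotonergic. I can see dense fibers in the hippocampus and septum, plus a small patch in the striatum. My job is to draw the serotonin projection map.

Cre-dependent vectors can express in cells that lack Cre, and the raphe contains plenty of non-serotonergic neurons. With this vector type, I should allow for roughly 1–10% of labeled ascending axons being something else. The handover sheet cannot tell me which ones.

So the DAB slides give me candidates only. I will thaw an adjacent series covering all three targets and incubate it for 48 hours at 4°C with chicken anti-GFP (1:1,000), goat anti-SERT (1:5,000) and rabbit anti-serotonin (1:5,000), followed by distinguishable donkey secondaries (1:200) for two hours at room temperature.

Then I need confocal stacks at 63×/1.4 and one Airy unit. A field goes on my map only when SERT or serotonin stays with its GFP axons plane after plane. For each mouse and region, I will report colabeled length over total GFP length, leaving GFP-only fibers unconfirmed because they may just stain poorly.

That striatal patch worries me most, as a few stray axons might explain it. How often that happens is unknown, so I will also look there in injected Cre-negative mice.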